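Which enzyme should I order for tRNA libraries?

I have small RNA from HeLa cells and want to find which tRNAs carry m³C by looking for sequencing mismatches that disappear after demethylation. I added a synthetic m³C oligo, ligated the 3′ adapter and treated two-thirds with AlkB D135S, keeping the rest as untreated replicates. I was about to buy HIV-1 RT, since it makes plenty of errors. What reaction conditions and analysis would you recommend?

Order ProtoScript II. People expect an M-MuLV derivative to stall at m³C, but it reads through and misincorporates heavily. It tends to stop less than HIV-1 RT and to give slightly more mismatches than either that enzyme or RT-1306. Errors on ordinary bases and performance at m¹A are poor guides here.

Use the supplied buffer with 1 mM dNTPs and 10 mM DTT. Incubate for one hour at 42 °C, then 16 hours at 35 °C for tRNA, although the overnight step's benefit is unproven. Ligate your second adapter to the cDNA so that truncated products survive.

Your mutation rate is non-C calls divided by coverage, and most changes will be C-to-T. Begin with cutoffs of 20 reads, 20% mutation and at least a halving after AlkB, then adjust for background and replicate agreement. Position 32 of serine and threonine tRNAs should stand out.

The enzyme ranking rests on limited evidence and could shift with sequence or better HIV buffers. You can check it on your oligo by dividing mutated read-through reads by all reads reaching the site, including stops.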